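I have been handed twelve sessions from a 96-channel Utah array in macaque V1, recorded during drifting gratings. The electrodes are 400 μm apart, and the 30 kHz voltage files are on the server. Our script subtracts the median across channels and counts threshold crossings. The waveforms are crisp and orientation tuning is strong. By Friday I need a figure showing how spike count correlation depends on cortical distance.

Above all, I should whiten across channels before thresholding, using a covariance estimated without spikes. The median removes only the array-wide signal. Leftover shared background can trip several electrodes together and inflate correlations, however crisp the waveforms look.

I will high-pass at 300 Hz, drop dead channels and subtract the median to get X. From its covariance C = EΛEᵀ, I form W = E(Λ + εI)^(−1/2)Eᵀ, with a tiny stabilizing ε. Next I mask events beyond 3σ in WX, recompute C and W from the unmasked parts of X, and whiten the entire recording. I will start detection at −6σ of the whitened background, align to minima, discard deflections beyond 20σ and keep the lower of any minima within 0.2 ms.

Evidence on the size of this bias is thin, so my figure needs both pipelines, along with coincidences within ±0.5 ms against distance. Those should approach chance, about 3% at 30 spikes/s. If rates drop, I must match them, since losing spikes also lowers correlations. Pooling and drift could still raise what remains.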